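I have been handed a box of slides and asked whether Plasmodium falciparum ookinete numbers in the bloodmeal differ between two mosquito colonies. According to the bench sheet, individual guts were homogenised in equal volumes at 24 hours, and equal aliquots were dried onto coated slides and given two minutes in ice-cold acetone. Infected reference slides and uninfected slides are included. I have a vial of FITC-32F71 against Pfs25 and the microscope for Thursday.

Could fixation hide these parasites from my antibody? That worry arises with paraformaldehyde, after which 32F71 apparently misses ookinetes and infected guts can look blank. These slides had only cold acetone, which preserves its binding, so I can stain them as usual. Homogenising has erased position, but I only need bloodmeal numbers. I will apply the antibody, wash, and count whole spots on coded slides, running the reference and uninfected slides alongside. Then I will multiply each count by homogenate volume over aliquot volume and compare the colonies.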